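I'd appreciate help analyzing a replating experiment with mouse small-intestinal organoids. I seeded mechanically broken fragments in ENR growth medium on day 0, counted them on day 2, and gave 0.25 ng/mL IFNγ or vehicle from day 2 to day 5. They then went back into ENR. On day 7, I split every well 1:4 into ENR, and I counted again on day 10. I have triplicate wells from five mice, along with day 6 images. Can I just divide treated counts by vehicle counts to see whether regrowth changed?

Yes, that ratio suits your experiment. It becomes misleading when IFNγ is added to freshly disrupted fragments, because injury and cytokine together reduce establishment in a way that vehicle cannot account for. At your dose, that sensitivity has passed by 90 minutes. Your cultures had two days before treatment, and the second split also went into plain medium. Your three-day exposure was also shorter than the five days that can deplete stem cells. You can analyze the data as they stand.

1. Apply one definition of a viable organoid throughout, preferably with the condition labels hidden.
2. Look over the day 2 counts to confirm that the groups started out similar, as you would for any plate assay.
3. Trace each day 10 count to its parent well. Sum the daughter wells if you kept them all, or use the same fraction from every parent.
4. Average the triplicates for each mouse and condition. Wells from one mouse are technical replicates, so your sample size is five.
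5. For each mouse, calculate relative growth as the mean treated count divided by the mean vehicle count.
6. Take the logarithms of the five ratios, calculate their mean and its 95% t interval with four degrees of freedom, and transform back. Plot the individual ratios beside this summary.
7. Report day 6 number and area separately. Number mainly tells you about survival, whereas area tells you how much the organoids grew.

A ratio convincingly below one means that this treatment reduced regrowth, and a ratio above one means that it increased regrowth. A value near one would be unsurprising, since low-dose IFNγ may leave counts unchanged in complete ENR. State the dose and treatment days with your conclusion. You need no additional timing arm or correction.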